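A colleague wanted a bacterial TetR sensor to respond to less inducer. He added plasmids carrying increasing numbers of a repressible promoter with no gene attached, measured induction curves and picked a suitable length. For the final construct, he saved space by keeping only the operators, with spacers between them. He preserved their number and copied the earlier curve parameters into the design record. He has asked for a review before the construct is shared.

Measure the compact construct as a new decoy, and expect to need fewer operators than before. The copied parameters assume that an operator works equally well wherever it sits. For TetR, bare sites separated by spacers compete more strongly than sites within a complete promoter. The final sensor is therefore likely to be leakier, to switch at lower inducer concentrations and to have a smaller on/off ratio than the record claims.

The absence of a gene does not make the designs equivalent. A promoter can still initiate transcription, which may hinder repressor binding. That explanation remains unconfirmed, and spacing could play a part. Support for the ranking in bacteria is also confined to TetR in a narrow setting, so both designs should be tested if the regulator changes.

To repair the record, prepare several bare arrays at and below the present length. Each needs varied spacers of 10–30 bp, no sigma factor binding elements and a downstream terminator. Express every construct as sites per cell by multiplying repeats, operators per repeat and plasmid copy number. Assay them beside the promoter series, adding lower inducer concentrations and an uninduced sample. The zero-decoy strain should carry the empty backbone, which can itself change growth and output.

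Fit output to αk + kIⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Leave K unreported where the response has nearly flattened. For each architecture, graph midpoint, leak and fold induction against site count. The ratio of counts producing the same effect estimates relative potency in this system. Select the shortest bare array that delivers the intended response.

Before distribution, verify array length by restriction digest after passaging, ideally in a recA-deficient host. Inspect single-cell output as well, because repressor decoys tend to add noise. Then replace the copied parameters with the measured ones.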